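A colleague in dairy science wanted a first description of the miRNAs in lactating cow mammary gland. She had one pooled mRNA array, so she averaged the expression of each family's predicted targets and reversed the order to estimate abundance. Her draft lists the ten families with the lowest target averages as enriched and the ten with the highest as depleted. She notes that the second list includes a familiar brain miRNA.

The first list is a reasonable source of candidates, but the depleted list should be removed. When genes are compared within one array, miRNAs with elevated targets are not detectably rarer than those whose targets show no shift. Probably many in the unshifted group are already too scarce to repress anything measurably. Elevated sets also tend toward longer, GC-poorer 3′UTRs, which may contribute, although causation is unproven. One brain miRNA does not establish that the whole group is rare.

She should keep expressed genes and seed families with more than 50 conserved targets, using all expressed predicted targets as background. Next she should test for lowered log expression with one-sided Wilcoxon and Welch tests, and divide each family's target count below the background median by its count above. A family makes the tentative shortlist by meeting two of three criteria: p < 0.1 on Wilcoxon, p < 0.1 on Welch, or a place among a similar number of top ratios. All others show no detected repression.

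The evidence comes from mice and humans. To check it in cattle, she can measure miRNAs by RT-PCR, comparing each shifted group separately with the unshifted group.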